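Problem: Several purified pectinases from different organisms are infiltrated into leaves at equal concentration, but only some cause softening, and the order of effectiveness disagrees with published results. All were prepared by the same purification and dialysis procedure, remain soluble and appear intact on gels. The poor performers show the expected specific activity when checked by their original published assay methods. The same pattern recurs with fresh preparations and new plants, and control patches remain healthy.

Most likely, the poor performers are healthy enzymes that don't suit your shared dialysis buffer, so your ranking partly reflects how well it fits each one. Each published assay uses that enzyme's preferred pH, cofactors and substrate, so it says little about activity in your infiltration buffer or the cell wall. I would consider these causes, in order.

1. The pH or calcium supply is wrong. Many polygalacturonases suit pH 5 to 6, like the apoplast, whereas pectate lyases usually want calcium and pH 8 or above, though some prefer acid. Dialysis can remove that calcium while the assay buffer silently restores it. Profile each enzyme from about pH 3.8 to 10 in overlapping acetate, MES, Tris and glycine buffers. Dialyse it into 20 to 50 mM buffer at its optimum, or the nearest pH it tolerates, then spin and recheck concentration and activity. Give pectate lyases 0.5 to 1 mM calcium chloride and polygalacturonases none. Avoid phosphate, citrate and EDTA with the lyases.

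2. The enzymes differ in what they cut. Polygalacturonases and pectate lyases generally prefer de-esterified pectin, while pectin lyases need it esterified. Exo-acting enzymes also give good assay readings with little softening. Compare viscosity loss on polygalacturonate and high-ester pectin, and add pectin methylesterase if esterification is the obstacle.

3. Equal concentration is giving very unequal activity. Published rankings may be based on units, so match that basis and run a dose series spanning about a hundredfold.

4. Your plant inhibits some of them. Polygalacturonase-inhibiting proteins are selective and vary between species. Check whether a salt extract of leaf walls reduces activity, and try another host if it does.

The quickest test is to assay them all in the actual infiltration buffer, and again at pH 5.5, with and without calcium. The effect in leaves is less predictable, so infiltrate each in both your buffer and its preferred one, beside matching dialysate controls, since acid or alkali alone can injure leaves. Cut leaf discs, incubated in the same solutions for several hours to overnight, also help because intact leaves gradually reset the pH of infiltrated liquid. Rescue by the preferred buffer confirms the first cause. Report each rank with its pH.

If nothing rescues them, reproduce the published tissue, buffer and dose exactly. A ranking from potato tuber, for example, need not hold in leaves.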